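A virologist would naturally assume that more HIV structural protein in culture fluid means more particles. Yet a drug that keeps this protein off membranes can raise the reading while particle release collapses, probably because unassembled protein escapes and the antibody detects both forms. An indiscriminate assay can give a signal with almost none of its supposed subject present.

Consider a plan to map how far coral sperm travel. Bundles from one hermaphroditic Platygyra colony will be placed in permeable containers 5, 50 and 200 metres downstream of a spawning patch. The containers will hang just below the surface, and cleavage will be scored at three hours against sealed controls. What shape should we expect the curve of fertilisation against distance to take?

Here too the detector responds to more than its target, and the excess matters most where the target is rarest. Cleavage is the antibody reading, sperm from the patch are the particles, and sperm packed within the bundles are the unassembled protein.

The curve should fall with distance, but may level off above zero. Read literally, such a tail would exaggerate how far apart colonies can stand and still breed.

A tail of a few percent can consist wholly of selfed eggs, even if the controls are blank. Selfing that is barely detectable at three hours can also be substantial at six, so score everything at both times. Although particles can be spun away from soluble protein, the two kinds of embryo can be distinguished only by genotype.

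Isolate embryos from each distance by the four-cell stage, rear them for 36 hours, and assign fathers from several hundred SNPs, permitting selfing. Plot fertilisation multiplied by the outcrossed fraction. Where none of n larvae is outcrossed, give roughly 3/n as that fraction's 95% upper limit, which is optimistic with only one mother.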